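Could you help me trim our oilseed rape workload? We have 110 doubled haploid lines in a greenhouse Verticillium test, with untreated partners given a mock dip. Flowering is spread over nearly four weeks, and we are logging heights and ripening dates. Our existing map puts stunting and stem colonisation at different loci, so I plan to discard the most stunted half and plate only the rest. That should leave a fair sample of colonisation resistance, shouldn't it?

Plate lines from across the whole height and maturity range, and check how both traits relate to development before discarding any. Separate loci do not guarantee a fair sample, because traits that each follow maturity can follow one another.

Sample each line as its first pods mature to obtain colonisation (C). Use the mock plants for days to maturity (D), and divide inoculated by mock mean height (H).

Now multiply r(H,D) by r(C,D). This forecasts the correlation between H and C from timing alone. A positive product warns that your cull could preferentially remove lightly colonised lines. In Arabidopsis, slow families can be more stunted yet less colonised, giving roughly +0.3. Don't borrow that sign, however, because in Brassica crops worse symptoms have accompanied more fungus.

Compare your forecast with the observed r(H,C). Dividing observed minus forecast by √[(1 − r(H,D)²)(1 − r(C,D)²)] gives the correlation with maturity held constant, which you can bootstrap over lines.

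Confirm in a second season, and select directly for low colonisation, especially since greenhouse stunting has not been seen in field crops.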